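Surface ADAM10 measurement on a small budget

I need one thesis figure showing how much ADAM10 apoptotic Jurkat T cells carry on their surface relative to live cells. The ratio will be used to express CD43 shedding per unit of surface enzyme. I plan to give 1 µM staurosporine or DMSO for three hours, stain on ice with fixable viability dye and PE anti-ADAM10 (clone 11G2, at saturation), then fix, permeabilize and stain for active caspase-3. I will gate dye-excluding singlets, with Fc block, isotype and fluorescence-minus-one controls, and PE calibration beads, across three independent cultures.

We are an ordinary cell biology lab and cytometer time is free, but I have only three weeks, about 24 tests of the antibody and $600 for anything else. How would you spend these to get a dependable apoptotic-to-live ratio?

Three hours of staurosporine should leave many Jurkats caspase positive with intact membranes. Staining on ice before permeabilization keeps internal ADAM10 out of the signal, and the viability dye removes leaky cells, so neither worries me much.

However, apoptotic Jurkats also break into large bodies that can exclude dye, contain active caspase-3 and pass as singlets. Each carries only part of a cell's surface, so counting them risks an apparent loss of ADAM10. A tight scatter gate has the opposite problem of discarding shrunken cells and favouring those least affected. DNA content should separate most fragments from cells, although your ratio will still describe early apoptotic cells that pellet through the washes.

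The harder issue is which ADAM10 molecules get labelled. The enzyme sits with different tetraspanin partners and adopts different conformations, while apoptosis rearranges the membrane and strips away bulky mucins, including your CD43. The share accessible to 11G2 carrying a large PE label could therefore change with no change in enzyme number. Saturation only fills accessible sites, beads only convert brightness into bound PE, and isotypes only estimate background. I don't know that this happens with 11G2, but it could repeat perfectly across three cultures and pass straight into your shedding denominator.

A whole lysate blot would not settle it, because it includes internal enzyme. Surface biotinylation is also risky, since a few leaky cells would contribute their internal ADAM10 and you could not gate them out. A second epitope measured by flow keeps your gates and uses the free instrument.

I would keep your design and make two additions. Add DAPI after permeabilization, or another DNA dye that fits your panel, and use it with a generous scatter gate to exclude fragments with little DNA. Then spend most of the $600 on a flow antibody against a different extracellular region of ADAM10, titrated and run in parallel tubes. Allow six tests of 11G2 for a pilot and twelve for duplicate treated and DMSO tubes from three cultures, leaving six spare.

Plot the background-subtracted ratio for both antibodies. If they agree, I would be reasonably confident using it. If they disagree, report antibody binding and CD43 loss separately.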